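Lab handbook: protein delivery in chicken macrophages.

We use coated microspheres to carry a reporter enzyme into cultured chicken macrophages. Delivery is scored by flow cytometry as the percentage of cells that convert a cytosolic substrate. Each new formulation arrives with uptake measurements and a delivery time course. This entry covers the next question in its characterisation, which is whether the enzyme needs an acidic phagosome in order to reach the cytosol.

Measure acidification directly, and suppress it in two different ways. Bafilomycin A1 alone can mislead, because even 0.5 µM may leave enough acidity for escape. The evidence comes from limited dendritic cell work and other labs' findings are mixed, so check it in these macrophages.

1. Couple pHrodo to matching microspheres, coat them with ovalbumin, and sample throughout the chase. Include untreated cells, because cell types differ in how far they acidify.

2. Stain external spheres with antibody on ice so that you can exclude them. Analyse the live, chilled cells immediately, before their pH drifts.

3. Calculate the residual response as (drug signal − starting signal)/(vehicle signal − starting signal). A signal well below vehicle may still have risen. Obtaining an actual pH requires calibration with ionophores in known buffers.

4. Measure delivery with vehicle, bafilomycin and ammonium chloride side by side. This is the key comparison, because the base neutralises without relying on pump inhibition. Maintain the lowest concentration that flattens the pHrodo signal, and confirm that the reporter still works in it.

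5. Titrate the enzyme at constant total protein and compare cells containing one sphere. This establishes sensitivity, since a large drop in cargo may barely move the percentage responding.

6. Word the conclusion to fit. Delivery that survives both treatments, with neutralisation verified, makes acidification dispensable within that sensitivity. A block by both supports a requirement. If delivery survives partial neutralisation by bafilomycin but stops with the base, mild acidity may matter. This is not proof, because the base also swells compartments and alters trafficking.

7. If you have only a null bafilomycin result, claim at most that strong acidification is not required. Drop that restriction if calibrated readings show full neutralisation throughout, since no residual acidity then remains to explain delivery.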